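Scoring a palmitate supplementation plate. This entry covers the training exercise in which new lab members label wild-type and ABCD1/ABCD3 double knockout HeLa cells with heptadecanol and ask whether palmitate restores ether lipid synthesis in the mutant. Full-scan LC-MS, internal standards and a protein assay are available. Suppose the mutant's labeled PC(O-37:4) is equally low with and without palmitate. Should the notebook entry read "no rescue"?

Yes, that is the right reading for this line. Work through the plate as follows.

1. Check the genotype, because it determines what flat PC means. In HSD17B4 knockout HeLa cells, palmitate leaves labeled ether PC flat while almost fully restoring labeled ether PE. That is a rescue of ether PE, and PC alone would miss it. The cells here lack both ABCD1 and ABCD3. Rescue needs a peroxisomal ABCD transporter, and palmitate restores neither class in this double knockout.

2. Label both lines with 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate. Run vehicle wells without heptadecanol alongside them, so that you know how much signal is present without labeling.

3. Integrate PC(O-37:4), and take PE(O-39:7) from the same run. Listing the two separately is the default for any fatty acid addition or rescue test. In this mutant, expect them to agree.

4. Divide each area by that of its class's internal standard and by protein. This corrects for analytical recovery and the amount of cell material. Subtract the equivalent vehicle value to obtain the labeled portion.

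5. Compare the supplemented mutant with the unsupplemented mutant. Rescue requires an increase in the mutant itself, so this comparison carries the most weight.

6. Compare it with wild type under both treatments as well. Palmitate pulls wild-type labeled PC down considerably, while PE slips only a little. The PC gap between the lines will therefore shrink even though the mutant has not improved. Do not count that as partial rescue or take the wild-type PC decline as inhibition of the entire pathway.

7. Accept the straightforward result. Flat PC conceals no PE recovery in these cells, so enter the two values, write "no rescue by palmitate," and sign off the plate.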